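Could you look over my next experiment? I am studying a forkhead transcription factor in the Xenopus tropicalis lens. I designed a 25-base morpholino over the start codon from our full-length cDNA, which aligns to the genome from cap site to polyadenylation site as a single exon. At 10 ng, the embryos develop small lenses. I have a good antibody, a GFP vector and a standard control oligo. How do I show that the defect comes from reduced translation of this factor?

The usual translation-blocking controls will serve you well.

With a design made from cDNA, I first ask whether the oligo could disturb splicing of its target. One that straddles an exon–exon junction can, on limited evidence, cause intron retention with only about 12 consecutive bases paired. One that sits within an internal exon can cause skipping even if it covers the start codon. Those designs need RT-PCR for both outcomes. Your gene is a single exon, so it has no intron to retain and no internal exon to skip. You can go ahead without a splicing assay on this transcript.

1. Inject a short dose series around 10 ng, with siblings receiving equal amounts of control oligo. Choose the lowest dose that gives a consistent lens defect, since general toxicity rises with dose.
2. Blot extracts from both groups at the stage when the lens forms, and normalise to a loading control. This is your central measurement, because it shows whether the endogenous protein falls at the dose you score.
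3. Fuse the target region in frame to GFP and inject the mRNA with each oligo. Only the specific morpholino should dim the signal.
4. Order a second morpholino against a non-overlapping part of the 5′ UTR, and check both sequences against close paralogues. Any oligo can affect other genes, including their splicing, but two different sequences are unlikely to share the same accidental targets.
5. Attempt a rescue with an mRNA that lacks the binding site. Titrate it, and inject it alone as well, because excess transcription factor can itself disturb the eye.
6. Measure lenses blind to treatment, using several clutches.

If the protein falls, the second oligo reproduces the defect and the resistant mRNA restores the lens, you can reasonably attribute the phenotype to reduced translation of your factor.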